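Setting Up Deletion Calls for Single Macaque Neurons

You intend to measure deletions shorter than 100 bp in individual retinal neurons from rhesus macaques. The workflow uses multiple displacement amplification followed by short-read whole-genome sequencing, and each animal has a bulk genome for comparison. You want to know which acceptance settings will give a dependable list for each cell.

Watch for: Inherited deletions that have supporting reads but vanish when tested for linkage to a heterozygous SNP.

Suspect: A rule that rejects any candidate with a reference-looking read on its haplotype. Although suitable for single-base changes, it eliminates around 30% of phaseable germline deletions in amplified human neurons at about 45× with BWA-mem. How far this carries over to macaques, or to other depths and aligners, needs checking.

Main test: Select heterozygous deletions from the bulk genome that are phaseable in a few cells. Count how many pass with zero offending reads, and how many with one. In both runs, reject anything with deletion support on the opposite haplotype. In human neurons, the second setting approximately halves the loss. Stop at one, since the reliability of looser settings is unknown.

Safeguards: Relaxing the rule raises the false discovery rate, so treat each cell as follows.

1. Discard a candidate when more than 40% of its phaseable supporting reads are inverted.
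2. Discard it when germline heterozygous SNPs within it average more than 10% minor-allele reads.
3. At every support level, starting from two, calculate candidates divided by phaseable positions at that coverage.
4. Model those rates as a flat term for real deletions plus an exponentially falling term for errors.
5. Pick the smallest support threshold whose estimated false discovery rate is below 10%. This is a usable approach, with no proven edge over a fixed threshold.
6. Drop the cell if the rates fail to fall or the model fails to converge.

Confirmation: Resequence calls as amplicons from the amplified material, remembering that chimeras formed early will also pass. Unamplified DNA from a kindred clone avoids that weakness, but requires cells that divide.

Action: Leave the strict setting alone if it recovers nearly everything. If allowing one read restores substantially more, use it together with all six safeguards.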